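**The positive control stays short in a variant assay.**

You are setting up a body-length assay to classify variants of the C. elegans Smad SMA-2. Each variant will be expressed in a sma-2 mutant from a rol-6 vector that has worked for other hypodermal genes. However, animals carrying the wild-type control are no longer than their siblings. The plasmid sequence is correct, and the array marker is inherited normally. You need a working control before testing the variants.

**Suspect the promoter first.** The collagen promoters rol-6 and dpy-7 can function in the hypodermis yet fail to restore length with a Smad. Their molt-linked cycling might leave too little protein when it is needed, but this is untested. Injecting more plasmid is unlikely to help.

**Work through these steps, giving priority to steps 2 and 3.**

1. Establish attainable rescue with the cassette under its native promoter. Use a null background if possible, since missense protein may interfere. Retain small introns, remove large ones that could harbor enhancers, and confirm that any tag preserves function.
2. Move the cassette behind elt-3. Expect partial rescue, perhaps half the native gain or less.
3. Test drivers singly, then co-inject them. Compare myo-2 plus marg-1, covering pharyngeal muscle and marginal cells, with the same pair plus your failed construct. Added length suggests a hypodermal contribution.
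4. Establish several lines per mix. Pick fluorescent larvae, because choosing adults invites selection for size.
5. Grow synchronized animals at 20°C. Measure them 96 hours after egg laying and again when all are laying, at around 120 hours. Rescued worms mature earlier, which exaggerates the first estimate.
6. Calculate each line's percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1), and compare it with the native control.
7. If a pharyngeal driver rescues, look for hypodermal leakage in long-exposure reporter images. Also confirm that it cannot rescue a dpy-7 mutant when driving dpy-7.

**Confirm the fix before scoring variants.** Results differ between laboratories, and the case against dpy-7 is weaker than that against rol-6. Compare the promoters yourself with one SMA-2 cassette and one allele, then adopt a design that rescues reproducibly. Success shows that expression in a tissue can support growth, without establishing that it is normally required there. Your rol-6 vector remains suitable for cuticle genes.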